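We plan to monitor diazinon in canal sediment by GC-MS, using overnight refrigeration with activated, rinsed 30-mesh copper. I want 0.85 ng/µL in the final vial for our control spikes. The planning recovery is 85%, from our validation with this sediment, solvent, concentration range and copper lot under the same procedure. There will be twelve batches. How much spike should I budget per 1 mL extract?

**Best answer:** You are building a budget on an earlier recovery figure, and such figures drag a forecast towards the cases that produced them. That becomes an error when those cases differ from yours in something that matters. With copper, the trap is to expect fine powder's severe pesticide losses from coarse, well-rinsed granules, which are much gentler, probably because less metal is exposed.

Your figure comes from the very granules, matrix and procedure that you will use, so there is no such difference. Use it directly. Dividing 0.85 by 85% gives 1 ng/µL before cleanup, or 1 µg per 1 mL extract. With one control in each batch, budget 12 µg plus your usual pipetting surplus.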